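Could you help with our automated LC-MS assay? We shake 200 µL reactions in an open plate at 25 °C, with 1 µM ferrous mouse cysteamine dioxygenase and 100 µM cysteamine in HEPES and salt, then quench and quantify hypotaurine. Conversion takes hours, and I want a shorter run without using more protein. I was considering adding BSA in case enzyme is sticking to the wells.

Leave out the BSA, which inhibits this enzyme, and try 55% glycerol. With substrate so dilute, the half-life should fall from a couple of hours to around twenty minutes. Glycerol seems to help cysteamine grip the iron productively at two points. It takes a high concentration, and other thickeners will not serve, since sucrose and PEG-200 also inhibit.

Give each well 137.5 µL of 80% glycerol, 8 µL of 0.5 M HEPES at pH 8 and 10 µL of 1 M NaCl. Water, enzyme and substrate make up the other 44.5 µL. Adjust for glycerol in your protein stock, and slow the robot's pipetting for the viscous liquid. Mix fully, let the wells equilibrate with air and start with fresh cysteamine. Keep shaking gently, because oxygen now enters more slowly.

This effect has not been widely confirmed, so include rows at 0 and 40%, plus blanks without enzyme. Raw peak areas will mislead you because glycerol affects ionization. Dilute before injection and run separate calibration curves for each percentage. Then use the fastest condition on every plate.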